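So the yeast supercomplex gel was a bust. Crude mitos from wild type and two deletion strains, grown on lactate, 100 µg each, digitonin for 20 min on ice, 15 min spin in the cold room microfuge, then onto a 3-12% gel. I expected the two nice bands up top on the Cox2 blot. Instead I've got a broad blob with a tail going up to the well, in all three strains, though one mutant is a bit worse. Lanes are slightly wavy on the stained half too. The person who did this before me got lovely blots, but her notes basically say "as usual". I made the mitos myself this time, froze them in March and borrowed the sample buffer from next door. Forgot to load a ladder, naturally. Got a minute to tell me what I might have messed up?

My best bet is incomplete solubilisation, since even the wild type tails up to the well. I'd check these in order:

1. The digitonin may have been too low or precipitated. Dissolve a fresh 5% stock at 95°C, reassay your protein and start at 4 g/g, or 400 µg per sample in about 40 µl.
2. The borrowed buffer may be salty, which would explain the waviness, or contain another detergent. Make your own with 50 mM NaCl, 50 mM imidazole pH 7, 2 mM aminohexanoic acid, 1 mM EDTA and 10% glycerol. Add G-250 after spinning, at a quarter of the digitonin mass.
3. Debris may have carried over. Spin at 20,000 g for 30 minutes and leave some liquid above the pellet.
4. The mitos may have suffered, although storage since March is fine at −80°C without repeated thawing.

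One wild type gel should sort this out. Run 2, 4 and 8 g/g in fresh buffer, 4 g/g in borrowed buffer, and a 1% DDM sample to mark free complex IV. Add a ladder and, if any survive, your predecessor's mitos. If only hers give two bands, remake yours with PMSF and snap freeze single-use aliquots. If everything smears, try another digitonin lot, gel and running buffers.

Don't interpret the worse mutant until the wild type behaves.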